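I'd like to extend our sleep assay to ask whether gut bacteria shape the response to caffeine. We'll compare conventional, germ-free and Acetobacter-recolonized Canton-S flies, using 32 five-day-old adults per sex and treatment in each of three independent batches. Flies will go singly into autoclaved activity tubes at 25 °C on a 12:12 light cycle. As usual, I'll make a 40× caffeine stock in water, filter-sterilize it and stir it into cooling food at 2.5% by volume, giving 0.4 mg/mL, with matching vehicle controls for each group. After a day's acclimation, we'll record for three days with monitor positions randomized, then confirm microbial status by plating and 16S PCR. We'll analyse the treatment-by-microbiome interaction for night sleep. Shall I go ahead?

Your dosing works out. A 40× stock for 0.4 mg/mL is 16 mg/mL, below caffeine's room-temperature solubility of roughly 20 mg/mL, so the filter should not be removing undissolved drug. Caffeine tolerates warm food, and the vehicle controls match the small dilution. The dose should reduce night sleep without abolishing it, leaving room for bacteria to shift the response either way.

The microbial groups also have to remain different while you record. Gut bacteria depend partly on replenishment from food, so they could dwindle in sterile tubes, and caffeine might suppress them further. Germ-free flies could equally pick up contaminants during loading. Either would blur a real interaction, but the stay is only four days, and your plating and PCR come afterwards, when loss of colonization or contamination would be evident.

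Germ-free flies may sleep differently to begin with, but each group has its own vehicle control and you are testing the interaction. Bacteria might also alter how much food the flies eat or how quickly they clear caffeine. Those would be routes by which the microbiome shapes the response, and they are worth separating only once there is an effect to explain. Randomized positions deal with gradients in light and temperature. A subtle interaction could escape you, but 96 flies per sex and treatment should give a fair chance of detecting a moderate one, and three batches will show whether it repeats.

Yes, go ahead as written. I am fairly confident that the design already covers the plausible failures.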